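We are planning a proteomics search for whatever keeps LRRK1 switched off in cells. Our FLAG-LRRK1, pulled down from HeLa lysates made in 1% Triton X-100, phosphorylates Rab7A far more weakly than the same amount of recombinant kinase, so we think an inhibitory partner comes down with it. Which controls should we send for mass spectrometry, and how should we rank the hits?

Test your detergent before paying for proteomics. Triton yields plenty of LRRK1 but leaves it poorly active, which could explain your gap. Lyse matched dishes in Triton and in 0.3% CHAPS, wash without Triton, and compare (phospho-Rab7A / total Rab7A) / LRRK1 signal against your recombinant standard. Expect CHAPS to come closer, although the evidence is still thin. If the gap largely closes, it no longer argues for an inhibitory partner. Keep Triton for direct blots of cellular phospho-Rab7A, since CHAPS extracts roughly half as much of that protein.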